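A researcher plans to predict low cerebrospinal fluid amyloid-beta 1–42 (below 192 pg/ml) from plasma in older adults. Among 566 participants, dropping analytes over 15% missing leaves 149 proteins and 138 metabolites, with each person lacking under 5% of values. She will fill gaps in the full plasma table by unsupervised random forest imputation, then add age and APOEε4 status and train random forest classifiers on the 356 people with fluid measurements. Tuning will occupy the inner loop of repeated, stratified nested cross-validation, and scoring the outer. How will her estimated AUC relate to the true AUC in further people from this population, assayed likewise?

My first question is what the held-out people have had that a future person won't. Their plasma values helped build the imputation model, because the gaps were filled before the folds were split. That is technically leakage. But the imputer never sees cerebrospinal fluid amyloid, so it cannot write the outcome into the filled cells. It only learns correlations among analytes from a somewhat larger sample. To inflate the AUC appreciably, those cells would have to carry much of the signal and be filled far better than they could be for a newcomer. With under 5% missing per person, I would expect a shift of roughly a few thousandths, in either direction. The missingness filter is likewise blind to the outcome.

Next I compare the models being scored with the one she will eventually use. Tuning stays in the inner loop, so the outer scores get no benefit from picking lucky settings. Each outer model does train on fewer people, about 285 to 320 with five to ten folds, against 356 for the final model. With 287 analytes, that probably costs a little performance, roughly 0.01 of AUC or so. I wouldn't count on this cancelling the leakage exactly, but I don't need it to, since both are small.

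Finally, could the 356 with fluid measurements differ from the rest? It would matter if they had a markedly different spread of disease severity, making positives and negatives easier to separate. A different prevalence alone would not change the AUC, and nothing here suggests a different target population or assay.

So I expect her estimate to be close to the true AUC and, if anything, slightly pessimistic. Sampling uncertainty, roughly ±0.05 as a 95% interval with reasonably balanced classes, will outweigh these biases. The plan is sound as it stands.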